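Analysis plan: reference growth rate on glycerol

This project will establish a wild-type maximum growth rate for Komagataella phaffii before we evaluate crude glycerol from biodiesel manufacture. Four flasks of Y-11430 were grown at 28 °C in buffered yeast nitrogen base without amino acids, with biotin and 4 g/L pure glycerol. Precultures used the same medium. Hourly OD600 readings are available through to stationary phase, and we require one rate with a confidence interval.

The strain is Y-11430 (CBS7435), the unmutagenized ancestor, so the absence of amino acids needs no special treatment. That medium would be a concern with X-33, which is sold as wild type but has a weakened His4 (C557G), along with over 70 other mutations from GS115. X-33 needs histidine in preculture and main culture to reach its maximum rate. Y-11430 has intact HIS4 and is already the appropriate reference, so we will analyse the existing curves in the standard way.

1. We will subtract the medium blank, correct for dilution and plot ln(OD) against time for each flask.

2. We will fit a line to each exponential region, excluding lag and deceleration, and inspect the residuals for curvature.

3. We will treat the four slopes as replicates. The 95% confidence interval will be their mean ± 3.18 × s/√4, where s is their standard deviation.

4. We will report this mean as the wild-type maximum under these conditions, stating the strain, temperature and medium. No additional cultures or corrections are needed.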